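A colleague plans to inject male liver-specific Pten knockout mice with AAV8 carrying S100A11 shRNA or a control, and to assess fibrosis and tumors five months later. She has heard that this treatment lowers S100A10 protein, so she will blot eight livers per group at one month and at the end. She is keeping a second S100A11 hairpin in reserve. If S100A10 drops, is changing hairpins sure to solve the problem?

No, although it is the right first move. In these mice, S100A10 protein is partly lost within a month and is still down at five, with its mRNA unchanged. Her blots will detect what qPCR and short cultures miss. A new hairpin should help if the first acts off target, but if the liver is slowly reacting to having less S100A11, any effective hairpin would do the same thing.

She should accept the replacement only if it lowers S100A11 just as far while S100A10 stays normal. A weaker hairpin settles nothing.

The effort is justified because S100A10 silencing curbs diet-induced fibrosis and yields more tumors in fatty liver. Less scarring with an unchanged tumor count might reflect both losses, or S100A11 alone.

Her fallback should include S100A10 restoration during knockdown and an S100A10-only knockdown arm, with steatosis scored because its direction is inconsistent across labs. Approve the plan with that fallback added, and have her blot the second hairpin's livers before relying on it.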